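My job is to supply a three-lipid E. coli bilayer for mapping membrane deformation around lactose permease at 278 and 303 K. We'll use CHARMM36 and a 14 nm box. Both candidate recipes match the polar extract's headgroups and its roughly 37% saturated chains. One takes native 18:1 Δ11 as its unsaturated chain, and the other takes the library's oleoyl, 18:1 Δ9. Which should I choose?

Either way, one shape will replace a whole family of shapes. Uniform molecules tend to nest more closely than assorted ones, so a simplified material can be too orderly even when every ingredient is authentic and the class totals are right.

What I'm discarding is the spread of chain lengths and kink positions, including short 16:1, which probably helps keep the extract fluid. With Δ11 alone, the bilayer can be around 0.05 nm too thick and begin ordering near my lower temperature. I might then report a cold-induced mismatch with the protein that my recipe had created.

I'll take oleoyl. I couldn't have deduced that it would compensate by about the right amount, but in this force field, moving the double bond toward mid-chain can largely cancel the native chain's excess order. Saturation must stay matched too, so the PG gets two cy17:0 chains and no saturated one, at 23% alongside 72% POPE and 5% cardiolipin. Findings elsewhere are inconsistent, so I'll first compare protein-free area, thickness and tail order with the full composition at several temperatures, replicating microsecond runs at 278 K.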